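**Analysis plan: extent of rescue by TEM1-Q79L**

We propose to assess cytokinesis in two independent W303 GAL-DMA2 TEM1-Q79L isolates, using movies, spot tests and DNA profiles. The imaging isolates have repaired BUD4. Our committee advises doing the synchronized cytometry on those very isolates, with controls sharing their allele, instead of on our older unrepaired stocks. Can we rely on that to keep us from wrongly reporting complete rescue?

Yes. It measures division in the cells that supply the movies and exposes the shortfall that the older stocks would hide. TEM1-Q79L restores septin removal and proliferation with both BUD4 alleles, but gives full division by cytometry only with the native truncation. Matching makes the verdict accurate, and for these isolates we expect that verdict to be partial rescue.

We will verify BUD4 in both isolates and in the wild-type and GAL-DMA2-only controls. Cultures grown in raffinose will be held in G1, given 1% galactose 30 minutes ahead of release, and released at 30 °C into medium containing both sugars. Reappearance of 1C cells will be the division endpoint, tabulated apart from septin removal, ring constriction and growth.

Where 1C cells fail to reappear, we will digest the walls to test for simple attachment. The unrepaired stocks, with and without the suppressor, will then serve as a separately labeled comparison of alleles. Isolates that clear septins, constrict and grow without a normal 1C return will be reported as partially rescued in the presence of wild-type Bud4.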